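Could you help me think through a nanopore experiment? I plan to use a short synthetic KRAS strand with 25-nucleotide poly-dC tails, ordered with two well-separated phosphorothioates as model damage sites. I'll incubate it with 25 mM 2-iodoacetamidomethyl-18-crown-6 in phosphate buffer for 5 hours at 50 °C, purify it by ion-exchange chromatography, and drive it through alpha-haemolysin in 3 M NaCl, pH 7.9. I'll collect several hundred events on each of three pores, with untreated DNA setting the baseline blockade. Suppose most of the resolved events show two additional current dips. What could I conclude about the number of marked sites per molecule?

Let's sketch what happens to one strand. The iodoacetamide alkylates sulfur at each phosphorothioate, attaching a crown ether. In 3 M NaCl, the crown binds sodium and forms a bulky adduct that hesitates at the pore's constriction. The poly-dC tails help the strand thread, and well-separated adducts pass in turn, so we expect one extra dip from each.

First, could we be counting something other than the intended sites? Iodoacetamides can alkylate bases, and our incubation is long and warm. However, phosphorothioate sulfur is much more reactive than the bases in near-neutral buffer. To explain our result, side reactions would have to put exactly two adducts on most strands, whereas scattered labelling would give a spread of counts. That makes it unlikely, and a reagent-treated strand without phosphorothioates would check it directly.

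Next, could one adduct give two dips by moving back and forth or changing conformation? It might occasionally, but it would have to do so in most events, while the other site stayed unlabelled or silent. The applied field strongly favours forward movement, and repeated attempts should give variable numbers of dips. Two adducts are a much simpler explanation, and a single-site strand would provide a useful calibration.

Finally, which molecules do we get to count? Chromatography may enrich doubly labelled strands, and some passages will be too fast to resolve. That could substantially affect an estimate of labelling yield, but missing events does not create a second dip in those we see.

We can therefore conclude that most resolved molecules carry two marked sites, matching the two phosphorothioates we ordered. We should report the fractions with zero, one, two or more dips for each pore, along with the unresolved fraction. Those figures describe the purified, resolved population, and a one-dip event could be either a singly labelled strand or a missed adduct.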